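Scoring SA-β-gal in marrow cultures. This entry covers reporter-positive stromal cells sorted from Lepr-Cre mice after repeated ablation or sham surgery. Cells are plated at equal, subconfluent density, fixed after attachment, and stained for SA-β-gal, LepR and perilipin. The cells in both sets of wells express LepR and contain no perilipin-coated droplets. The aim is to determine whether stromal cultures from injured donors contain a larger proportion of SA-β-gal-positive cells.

1. Treat the cells as one population. In sections of repeatedly injured marrow, adipocytes inherit the reporter and can dominate the staining, so they need their own tally. These wells contain no adipocytes, and the standard count applies.
2. Score randomly chosen fields blind, using one threshold, because faint blue staining invites bias.
3. Divide blue cells by total cells, because attachment can vary.
4. Average wells by donor and compare groups, since the mouse is the replicate. Report any increase as more frequent SA-β-gal staining in cultured stroma.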